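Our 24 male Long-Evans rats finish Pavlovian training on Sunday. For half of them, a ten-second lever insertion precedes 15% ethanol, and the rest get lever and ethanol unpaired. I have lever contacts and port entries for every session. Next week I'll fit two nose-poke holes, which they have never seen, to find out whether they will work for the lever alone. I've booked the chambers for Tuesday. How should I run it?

Book through Friday. With an ethanol cue, the first test can miss conditioned reinforcement, which may show only in some later sessions and only in sign-trackers. Identify those rats now from their lever contacts.

Remove the port and run four daily tests without ethanol. The first three active pokes each earn 2.5 seconds of lever, then a variable-ratio 2 schedule applies. Inactive pokes do nothing. Stop 30 minutes after the first active poke, or at 60 minutes without one.

Your estimate is (active − inactive) in paired rats minus (active − inactive) in unpaired rats. Analyze group, hole and session together, with planned, corrected comparisons that include sign-trackers against other paired rats. Plot both holes by day, since a preference can emerge and fade.

You can let them explore the holes on Monday without cue or reward, but that won't ensure an effect on Tuesday, and exploration is an unproven explanation for the delay. The delay itself rests on one laboratory's work. Elsewhere, food cues commonly work in one session with no habituation described, so check your own timing.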